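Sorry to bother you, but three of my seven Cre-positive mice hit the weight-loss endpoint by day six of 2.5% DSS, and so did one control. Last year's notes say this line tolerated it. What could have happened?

My best bet is that the DSS hit harder this year, since a control also reached the endpoint. Potency varies between lots, so compare the supplier, lot and molecular weight (usually 36 to 50 kDa) with last year's, and check the concentration and days of exposure.

Next, look at the mice. Males tend to fare worse, age and starting weight matter, and a change of room, diet or microbiota can shift sensitivity. If the affected animals shared a cage, check for a blocked bottle. The Cre-positive mice may also really be more susceptible, but three against one can't establish that with similarly sized groups.

For any mice still on study, switch to plain water, provide wet mash, check them twice daily and speak to the vet today, because weight often keeps falling for two or three days after withdrawal. Collect colon length and histology from any you euthanise.

Before repeating, pilot 1.5%, 2% and, only if needed, 2.5% for five days in three or four mice per genotype, aiming for about 5 to 10% loss in controls. Use co-housed, sex-matched littermates, replace the solution every two days, and buy enough of one lot for the whole study. If the genotype difference persists, add Cre-only controls to separate the deletion from an effect of Cre itself.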